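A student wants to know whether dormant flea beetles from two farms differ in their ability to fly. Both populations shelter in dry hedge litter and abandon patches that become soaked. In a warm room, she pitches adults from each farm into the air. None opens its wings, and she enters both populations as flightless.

Question 1: Do her entries follow from her observations?

They do not. Dormant beetles may retain flight yet never react to being pitched.

Question 2: What should she do next?

She should half cover an earthen tile with water, leaving a wet island, add about 20 beetles from one farm, count those that fly off, and repeat for the other farm.

Question 3: Why might that work?

Beetles seeking dryness want to leave, and the water prevents walking. The evidence comes from just one darkling species, so she should check that hers do not simply cross the water.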